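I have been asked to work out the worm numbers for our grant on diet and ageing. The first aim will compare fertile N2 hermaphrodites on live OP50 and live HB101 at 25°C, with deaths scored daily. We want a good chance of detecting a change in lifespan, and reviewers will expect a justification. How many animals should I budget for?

HB101 against OP50 at 25°C is a pairing whose survival curves part early and then rejoin. In worms like ours, HB101 adds roughly 15% to mean lifespan, mostly by reducing deaths before adult day 10. A standard logrank calculator assumes a constant hazard ratio, so it would promise power I may not have. Later deaths can dilute the difference until logrank misses it altogether.

I should size the experiment for the generalized Wilcoxon test, which counts early deaths most heavily. I will run a parallel pilot of 70–80 worms per food and overlay the Kaplan-Meier curves, looking for a gap that has mostly closed by 75% mortality. Then I will resample those records at several group sizes, find where Wilcoxon reaches p < 0.05 in 90% of simulations, and budget for independent repeats.

I also need a usefully narrow confidence interval for the difference in means, since a nonsignificant logrank result cannot tell us an effect is small. The proposal will name Wilcoxon as primary and promise logrank and that interval alongside it.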